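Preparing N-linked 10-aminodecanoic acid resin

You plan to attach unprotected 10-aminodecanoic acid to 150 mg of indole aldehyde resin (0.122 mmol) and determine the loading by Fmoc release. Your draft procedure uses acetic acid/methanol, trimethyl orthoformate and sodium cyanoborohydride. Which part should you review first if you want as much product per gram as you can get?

Review the drying agent first. In this solvent, orthoformate delivers only about a third of the loading available with molecular sieves. Do not rule sieves out because acid can attack them. Keep the acetic acid, since the amino acid is poorly soluble in dichloromethane and THF.

To correct the procedure, omit the orthoformate and put 5 g of 3 Å sieves with the resin in 5 mL of anhydrous methanol. Add a clear solution of 2.43 mmol of amino acid in 7.5 mL of glacial acetic acid. Shake horizontally for 18 hours at 37 °C.

Decant the beads and liquid. If beads lodge among the sieves, flush them out with the same supernatant. Add NaBH3CN (229 mg in 2.5 mL of anhydrous methanol) and stir for 18 hours at room temperature. This step gives off hydrogen and can produce HCN, so it requires a vented tube, a fume hood and cyanide waste collection.

Remove all sieve powder with methanol before the Fmoc assay. This substrate, resin and scale need no pilot comparison, so switch to sieves directly.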